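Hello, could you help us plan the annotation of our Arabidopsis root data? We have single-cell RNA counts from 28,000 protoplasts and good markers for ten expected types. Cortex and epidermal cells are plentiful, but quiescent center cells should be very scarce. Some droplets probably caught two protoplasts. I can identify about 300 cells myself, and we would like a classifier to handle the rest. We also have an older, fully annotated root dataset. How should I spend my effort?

Your main decision is to handle doublets separately and then label the cells that puzzle the classifier most. It may seem safer to dodge doublets by picking near the 75th percentile of uncertainty. On cleaned data, expect that to be worse than picking at random. It may lose both the informative extremes and broad coverage, although that explanation has not been tested.

1. Run a doublet detector and remove the flagged droplets before selecting anything.

2. Cycle twice through your ten types, each time taking the unchosen cell with the highest mean expression of that type's markers. Label these 20 cells. They should cover more types than a random start.

3. Train a random forest on the labeled cells, using about 20 principal components of the expression data.

4. For every unlabeled cell, compute the entropy H = −Σ p log₂ p, summing over its predicted type probabilities.

5. Inspect the ten highest-scoring cells. Replace any convincing artifact with the next cell in line, and label the batch.

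6. Retrain and repeat steps 4 and 5. Twenty-eight rounds will bring you to 300 labels, after which you can fit the final model.

7. Keep a tally by type throughout. If quiescent center cells are missing, search with their markers, because the model may confidently mistake them for a similar type.

Before committing your time, rehearse on the older dataset, revealing its labels as cells are selected. Compare with random selection at the same budget over about ten train-test splits. Score held-out balanced accuracy, which is recall averaged across types. This shows how much you gain in roots, since no strategy wins everywhere. Put any gentler cutoff, even the 95th percentile, through the same check.

Support for this plan is limited to cleaned data with dependable labels. Also, the warning concerns picking at a percentile, and does not settle whether sampling from everything above one works.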